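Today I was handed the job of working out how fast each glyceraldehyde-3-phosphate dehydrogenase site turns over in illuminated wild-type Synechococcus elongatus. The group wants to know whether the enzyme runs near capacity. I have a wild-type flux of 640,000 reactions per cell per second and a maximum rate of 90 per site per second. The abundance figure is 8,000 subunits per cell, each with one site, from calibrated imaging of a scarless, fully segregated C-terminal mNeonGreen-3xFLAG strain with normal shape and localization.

Dividing straight through gives me 80 reactions per site per second, nearly 90% of capacity. But that pairs wild-type flux with a tagged strain's enzyme count. With this tag in this organism, I should expect about half the normal protein, and Calvin cycle enzymes are not exempt. The likely error has a direction, so I need to move my central estimate as well as widen its uncertainty.

Wild-type copies equal tagged copies divided by r, the tagged-to-wild-type ratio. With r at 0.5, I get 16,000 sites, each turning over 40 times per second. That is about 45% of capacity, which changes my answer.

The default has little evidence behind it, and this enzyme might lose nothing. Since the conclusion depends on r, I will request about four matched cultures per strain and compare shared native peptides by whole-cell mass spectrometry. I will normalize to the bulk proteome, because a binding partner could have dropped too. Meanwhile, I will report roughly half of capacity and state the assumed ratio.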